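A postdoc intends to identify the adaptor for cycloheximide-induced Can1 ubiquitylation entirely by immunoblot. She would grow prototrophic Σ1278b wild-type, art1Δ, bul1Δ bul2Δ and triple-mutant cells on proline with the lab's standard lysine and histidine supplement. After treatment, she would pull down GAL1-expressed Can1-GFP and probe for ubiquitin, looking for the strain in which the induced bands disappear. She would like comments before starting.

The strains are right, but the medium should change. Cycloheximide-induced ubiquitylation and endocytosis of Can1 require Bul1/2 on ammonium without Can1 substrates, and Art1 is dispensable there. A small amount of evidence indicates that proline-grown cells respond without any of the three. She could therefore finish her blots with no sign that Bul1/2 matter. Detecting ubiquitin directly offers no escape, since the requirement is set in the culture flask.

She should replace proline with 10 mM ammonium sulfate and drop the supplement, because lysine and histidine may make Can1 recognizable to Art1. Arginine, which acts chiefly through Art1, must stay out too. Cycloheximide still stimulates TORC1 on ammonium, as slower Npr1 migration will show.

After growth on 2–3% galactose and an hour in 3% glucose, she should harvest cells given 50 µg/mL cycloheximide for 30 minutes, together with untreated partners. The induced conjugates should persist without Art1 and be lost without Bul1/2. With the medium changed and stated in the figure's conclusion, she should go ahead.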